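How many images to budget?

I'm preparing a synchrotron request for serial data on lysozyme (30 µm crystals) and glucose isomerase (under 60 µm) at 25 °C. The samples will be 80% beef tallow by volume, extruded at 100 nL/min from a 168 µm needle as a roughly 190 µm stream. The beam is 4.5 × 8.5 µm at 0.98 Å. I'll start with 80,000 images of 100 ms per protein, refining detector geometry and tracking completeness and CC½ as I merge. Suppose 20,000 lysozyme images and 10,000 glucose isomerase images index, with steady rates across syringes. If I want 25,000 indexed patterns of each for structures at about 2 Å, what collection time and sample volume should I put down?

Your supposed indexing rates are 25% for lysozyme and 12.5% for glucose isomerase. Since they hold steady across syringes, scaling linearly is reasonable. At ten images per second, the initial 80,000 images take 2.2 hours and use 13.3 µL per protein.

The main thing I would check is how many different crystals those patterns represent. A 190 µm stream at 100 nL/min moves about 59 µm/s, or 6 µm per frame. A 30 µm crystal can therefore appear in about five consecutive frames, and a 60 µm crystal in about ten, at similar orientations. Your 25,000 patterns might come from roughly 5,000 lysozyme crystals and as few as 2,500 isomerase crystals. That would matter if it left too few orientations, but several thousand should be adequate at 2 Å for the usual tetragonal and orthorhombic forms. Each frame also samples mostly fresh crystal, since the step exceeds the 4.5 µm beam dimension, assuming that lies along the flow. Keep consecutive hits in the same half-dataset so that CC½ isn't flattered.

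Tallow scattering and radiation damage may reduce the usable signal, but their effect on indexing is already included in your rates. Your running merging statistics will show whether the outer shell reaches 2 Å.

For lysozyme, put down 100,000 images, 2.8 hours and 17 µL of mixture. For glucose isomerase, put down 200,000 images, 5.6 hours and 33 µL. These include the initial 80,000 images each and total about 8.3 hours of collection and 50 µL, comprising 40 µL of tallow and 10 µL of crystal suspension. Allowing roughly for alignment, syringe changes and dead volume, I would request about 12 hours, or two eight-hour shifts if allocated that way, and prepare at least 50 µL of lysozyme mixture and 100 µL of isomerase mixture.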